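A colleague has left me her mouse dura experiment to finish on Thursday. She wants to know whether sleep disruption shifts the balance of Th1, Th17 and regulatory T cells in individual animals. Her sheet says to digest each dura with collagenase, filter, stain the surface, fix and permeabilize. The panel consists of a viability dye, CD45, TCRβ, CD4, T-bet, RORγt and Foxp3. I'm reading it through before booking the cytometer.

Dural cells reportedly survive substantially worse when they are dissociated first and then stimulated for hours. That observation, though unquantified and from a single laboratory, is why I would stimulate the intact membrane before digestion if we were identifying these subsets by IFN-γ and IL-17A.

Her panel identifies them by T-bet, RORγt and Foxp3. These are intracellular, but they are transcription factors and can be stained directly after isolation. Nothing here calls for PMA, ionomycin or brefeldin A, so there is no stimulation step to move. Adding four hours of activation would only risk changing the markers she wants measured.

I'll follow her sheet as written. Each dura will go from cold PBS straight into collagenase D and DNase I for 30 minutes at 37°C. I'll then disperse, filter and wash the cells, apply the viability dye and surface antibodies, and use a nuclear fixation and permeabilization buffer for the three factors. I'll report live CD4+ counts beside the percentages, since the samples are small. I can book the cytometer for Thursday afternoon.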